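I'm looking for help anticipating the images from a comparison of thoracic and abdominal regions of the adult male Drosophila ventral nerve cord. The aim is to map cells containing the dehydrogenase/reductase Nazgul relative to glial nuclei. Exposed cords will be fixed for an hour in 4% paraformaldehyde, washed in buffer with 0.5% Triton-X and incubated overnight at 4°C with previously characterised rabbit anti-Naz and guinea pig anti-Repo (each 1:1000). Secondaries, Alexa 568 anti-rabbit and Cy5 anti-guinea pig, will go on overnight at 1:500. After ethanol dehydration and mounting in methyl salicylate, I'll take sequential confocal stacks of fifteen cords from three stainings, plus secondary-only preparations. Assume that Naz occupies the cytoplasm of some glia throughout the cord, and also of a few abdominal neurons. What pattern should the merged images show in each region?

I start by asking what this preparation relies on. Whole-mount staining with solvent clearing suits small insect nervous tissue, provided that antibodies can penetrate and the labels survive dehydration. An exposed adult cord fits well. Its sheath is a barrier, but 0.5% Triton and overnight incubations should give adequate access, with perhaps some dimming deep in the thicker thoracic neuromeres. Ethanol and methyl salicylate would worry me with native GFP, but Alexa 568 and Cy5 tolerate them, and fixation should retain a cytoplasmic enzyme. Modest shrinkage will not alter which cell contains which label.

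Could anti-Naz recognise another protein, perhaps a related dehydrogenase? Secondary-only preparations would not detect that. To change the map, however, cross-reactivity would have to rival the true signal in other cells. With a previously characterised antibody used at 1:1000 in its intended species, I have no particular reason to expect this. Distinct primary hosts and sequential imaging also make channel confusion unlikely.

I also wonder whether projections could make a neuron look glial by superimposing a neighbouring Repo nucleus. That can happen where cells are tightly packed, but individual optical sections should resolve most cases, so I would assign cells from those.

In the thoracic region, I expect Naz-positive cytoplasm surrounding a subset of Repo-positive nuclei and extending into glial processes, alongside other Repo nuclei with no Naz around them. With Naz displayed in green and Repo in magenta, these would be green rims and branches around magenta centres, with little blended colour because the proteins occupy different compartments. The abdominal region should show the same glial pattern, plus a few Naz-positive cell bodies, possibly with neurites, whose nuclei lack Repo. Under the stated assumption, those are the neurons, although the images alone would identify them only as Repo-negative cells. Secondary-only cords should show just faint background.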